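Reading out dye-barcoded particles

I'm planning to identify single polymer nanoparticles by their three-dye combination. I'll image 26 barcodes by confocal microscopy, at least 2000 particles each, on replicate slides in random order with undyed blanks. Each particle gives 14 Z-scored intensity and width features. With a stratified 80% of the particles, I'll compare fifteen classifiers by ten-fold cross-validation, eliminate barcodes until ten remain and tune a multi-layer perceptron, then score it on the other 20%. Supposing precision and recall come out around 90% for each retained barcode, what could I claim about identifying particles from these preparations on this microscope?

If I imagine this 90% later proving wrong, my first suspect is a flexible classifier that learned chance correlations. Comparing fifteen models and discarding sixteen barcodes certainly makes the cross-validation score optimistic. But those choices all use the 80%, and chance patterns there won't carry into the untouched 20%. With at least 400 test particles per barcode, sampling error is roughly three percentage points at 95% confidence, while guessing would score about 10%. Even calculating the Z-scores across all particles would leak negligible information at this sample size. Overfitting cannot plausibly explain the result.

What the split can't reveal is a slide signature shared by training and test particles, such as focus or laser drift. To explain the score, though, it would have to distinguish ten barcodes consistently across replicate slides imaged in random order, and rival the deliberately different dye signals. I think that is unlikely, and the undyed blanks also argue against background objects supplying the signal.

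I could therefore claim that single particles from these preparations, detected on this microscope with these settings, can be assigned among the ten retained barcodes with about 90% precision and recall on held-out data. I would report the confusion matrix and state that the ten were selected from 26. The precision applies to class proportions like those tested and would be lower for a rare barcode. The claim would not extend to all 26 barcodes, new batches or other imaging conditions, but within its stated scope it stands.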